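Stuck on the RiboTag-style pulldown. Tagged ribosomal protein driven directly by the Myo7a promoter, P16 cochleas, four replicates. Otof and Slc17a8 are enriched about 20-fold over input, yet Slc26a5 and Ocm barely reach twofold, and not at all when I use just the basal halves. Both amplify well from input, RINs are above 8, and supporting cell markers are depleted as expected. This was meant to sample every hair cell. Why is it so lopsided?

Most likely, the tagged protein is barely expressed in outer hair cells, especially at the base. Myo7a has alternative start sites, and its canonical promoter favors inner hair cells, with outer hair cell activity falling from apex to base. A promoter fragment can therefore miss cells that stain well for MYO7A. Your RNA quality, marker depletion and 20-fold enrichment all say the pulldown itself works.

I'd take these steps in order.

1. Stain P16 whole mounts for the tag, with prestin or oncomodulin, and image all turns at identical settings. Bright inner hair cells and tag fading toward the base in outer hair cells would settle it. Include a transgene-negative littermate for background.

2. If the outer hair cells are well tagged, check recovery. Compare tag in the input and unbound fractions by western blot, and increase antibody and beads if much remains. Keep cycloheximide at 100 µg/mL and magnesium in the lysis buffer. This is less likely, since poor capture wouldn't readily explain the gradient, and soluble oncomodulin behaving like prestin argues against selective loss of membrane-bound ribosomes.

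3. If the tag is missing, change the driver. I'd cross Myo15-Cre to the conditional Rpl22-HA RiboTag line, so that tag levels no longer depend on Myo7a promoter strength. Prestin-CreERT2 is better for outer hair cells alone. Gfi1-Cre also covers hair cells, but labels macrophages and can affect hearing.

4. Validate the new cross by tag staining and the same four qPCR markers, keeping apex and base separate, before paying for libraries. If breeding would take too long, hand-picking outer hair cells for low-input RNA sequencing is a workable fallback, though it measures total rather than ribosome-bound RNA.

More tissue or deeper sequencing won't correct the bias. If staining confirms it, your four replicates remain useful as an inner hair cell enriched dataset, provided you don't interpret poor enrichment as absence from outer hair cells.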